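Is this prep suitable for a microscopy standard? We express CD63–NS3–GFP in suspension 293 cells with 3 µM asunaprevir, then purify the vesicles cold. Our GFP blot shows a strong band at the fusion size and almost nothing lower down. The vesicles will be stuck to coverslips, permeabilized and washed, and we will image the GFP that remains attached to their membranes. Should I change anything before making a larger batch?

Keep the asunaprevir and scale up as planned. The drug causes trouble when you need soluble cargo inside vesicles, because cargo loaded under inhibition stays tethered even after washing and warming. For that purpose you would produce without it. Your assay, however, images GFP that remains on the membrane after permeabilization, so intact fusion is exactly what you need. Free GFP could simply wash away. Continue with 3 µM throughout production, purify cold, and check that the larger batch shows the same dominant fusion band before mounting it.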